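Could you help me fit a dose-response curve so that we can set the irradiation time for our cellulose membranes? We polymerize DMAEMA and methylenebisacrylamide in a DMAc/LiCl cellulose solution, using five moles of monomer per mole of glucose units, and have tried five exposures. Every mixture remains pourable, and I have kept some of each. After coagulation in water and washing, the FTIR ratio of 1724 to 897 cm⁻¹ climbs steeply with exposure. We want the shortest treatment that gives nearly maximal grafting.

Hold off on fitting, because your curve may mainly track the formation of crosslinked PDMAEMA microgel. Coagulation embeds these insoluble particles in the cellulose. They can raise the ratio by an order of magnitude and make irradiation look far more effective than it is. Rebuild the curve from your retained liquids.

1. Before any contact with water, add four volumes of DMAc/LiCl (about 6.6 wt% salt) to each.
2. Spin at 1,450 × g for ten minutes to settle the roughly 30 µm particles. Save the sediment, and run the liquid through 10–16 µm sintered glass.
3. Coagulate the filtrate in excess water. Soak both solids for five days, renewing the water every other day, and vacuum-dry them.
4. Confirm that the sediment has no 897 cm⁻¹ band. If it contains cellulose, the filtrate may be unrepresentative.
5. Plot the filtrate product's 1724/897 ratio against exposure, with sediment mass on a separate graph.

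Choose your time from the new ratio curve, which may be much flatter. Treat it as a relative index, since fine gel or trapped chains can remain.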